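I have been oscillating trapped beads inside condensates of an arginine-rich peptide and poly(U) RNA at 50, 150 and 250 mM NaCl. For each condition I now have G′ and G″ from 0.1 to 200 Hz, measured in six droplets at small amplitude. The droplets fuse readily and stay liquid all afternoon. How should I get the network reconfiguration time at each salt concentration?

The customary estimate is the inverse of the angular frequency where G′ equals G″, but it can be over tenfold too short. It follows fast conformational motion once that mode's viscosity passes about a quarter of the slow mode's, and salt may shift this balance.

Instead, set ω = 2πf and fit both curves at once to G′ = Σ ηᵢτᵢω²/[1 + (ωτᵢ)²] and G″ = Σ ηᵢω/[1 + (ωτᵢ)²], using two modes with nonnegative viscosities and times. For each concentration, report the longer time with an interval bootstrapped over droplets, checking that its inverse lies within your measured range.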